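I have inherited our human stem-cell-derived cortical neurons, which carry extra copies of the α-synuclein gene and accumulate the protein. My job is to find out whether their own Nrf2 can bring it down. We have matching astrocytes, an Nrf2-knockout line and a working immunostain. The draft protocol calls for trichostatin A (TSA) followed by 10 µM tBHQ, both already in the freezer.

What would I conclude if the staining stayed flat? Very little. In mouse cortical neurons, that pairing can turn on Nrf2 targets and still leave α-synuclein where it was. Neurons have poor antioxidant reserves, and tBHQ starts stressing them at about this concentration. Oxidative stress favours aggregation, so the drug may undo its own benefit. That mechanism is unproven, but I could wrongly dismiss the pathway. My first effort therefore goes into choosing the activator.

I will plate astrocytes and astrocyte-free neurons separately. Each gets 8 hours of vehicle, tBHQ at 1, 10 or 50 µM, or CDDO-TFEA at 5, 50 or 250 nM. Srxn1 qPCR in the astrocytes will tell me how strongly Nrf2 is activated, which neurons with a silenced gene cannot report. From the neurons I need Jun expression, plus survival in sister wells at 24–48 hours.

Then I will line up doses giving equal Srxn1 induction and keep an effective one that neither raises Jun nor kills cells. I expect 250 nM CDDO-TFEA to qualify. It is also an electrophile, however, and that expectation comes from embryonic mouse cultures, so my own titration decides.

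For the main run, I will give 1 µM TSA for 8 hours and the selected activator for 24 hours. I must see Nrf2 mRNA rise with TSA, particularly since I have not established that these human cells repress it. The combination should induce HMOX1 and NQO1. If the mouse biology carries over, neither drug alone will lower α-synuclein, and the pair will fail in our knockout.

I will confirm any reduction in fibril-seeded neurons, looking for less phospho-Ser129 and Triton-insoluble protein with monomer and synaptic pools preserved. If Jun climbs and α-synuclein stays put, I will change activator before judging Nrf2. Even a success will show only reduced burden over a short treatment, since I am not measuring degradation.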